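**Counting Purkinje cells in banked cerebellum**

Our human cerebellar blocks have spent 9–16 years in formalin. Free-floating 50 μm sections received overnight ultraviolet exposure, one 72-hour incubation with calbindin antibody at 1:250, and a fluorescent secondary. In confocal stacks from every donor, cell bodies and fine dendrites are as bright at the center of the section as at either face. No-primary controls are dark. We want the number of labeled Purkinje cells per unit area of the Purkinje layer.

A hasty tally of every visible profile would overestimate density, because a cell appears in several optical planes and may be split between sections. Ordinary counting rules deal with this.

Years in formalin can also cause undercounting, when an antibody labels faintly or only near the cut faces. That calls for one or two more 72-hour rounds of fresh primary. Here, however, the centers are as well labeled as the faces in every donor. The antibody has reached the full depth, so count the sections as they are.

1. Code the slides, so that donor information cannot influence borderline decisions.
2. Choose fields at regular intervals along the Purkinje layer from a random start. Picking attractive fields favors stretches rich in cells.
3. Collect stacks at identical settings, avoiding saturation, so that the same criteria for a positive cell apply throughout.
4. Measure the mounted thickness at each site, because sections shrink and the sampled depth must be converted back to its value at cutting.
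5. Set a counting depth with a guard zone at each face, since the blade can tear cells from the surface.
6. Count a cell only when the top of its body first comes into focus within that depth and it satisfies the counting frame rules. This gives large and small cells the same chance of inclusion.
7. Divide the count by the area sampled. For sections cut perpendicular to the layer, this is the layer's length multiplied by the corrected counting depth.
8. Report one density per donor, because fields from the same brain are not independent samples.

Keep the single incubation for this series. Extra rounds would each cost three days and more antibody, with no missing interior signal to recover.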